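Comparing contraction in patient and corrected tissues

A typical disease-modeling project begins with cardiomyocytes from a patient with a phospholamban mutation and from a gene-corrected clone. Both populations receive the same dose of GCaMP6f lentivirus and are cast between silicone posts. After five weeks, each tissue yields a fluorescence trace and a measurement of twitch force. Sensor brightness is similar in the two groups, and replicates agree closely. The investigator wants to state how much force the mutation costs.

That figure must come from sensor-free tissues. GCaMP binds Ca²⁺ throughout culture and can strengthen diseased tissue while slightly weakening controls, so equal expression does not cancel its effects. Half the deficit or more may disappear, although evidence is limited and each system needs checking.

Split both lines into untransduced, empty-vector and sensor arms across independent batches. In each arm, calculate R = mean mutant force / mean control force. Report 1 − R from the untransduced arm. Treat the sensor as a separate intervention: R(sensor) / R(empty vector) reliably above one indicates masking.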